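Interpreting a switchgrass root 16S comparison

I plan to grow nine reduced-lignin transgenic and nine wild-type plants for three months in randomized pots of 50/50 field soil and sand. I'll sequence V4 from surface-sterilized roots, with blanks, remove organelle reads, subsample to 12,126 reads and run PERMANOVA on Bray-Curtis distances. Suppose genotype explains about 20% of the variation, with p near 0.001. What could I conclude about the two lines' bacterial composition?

With nine plants per line, explaining 20% of the variation corresponds to a pseudo-F of about 4, on 1 and 16 degrees of freedom. An arbitrary split of 18 plants would explain about 6% on average, so your result would be well above background.

One concern is that PERMANOVA can respond to unequal spread, so one line might simply have more variable communities. That is mainly troublesome when group sizes differ, particularly when the smaller group is more variable. With equal groups sharing the same centre, the expected pseudo-F stays near 1 even if their spreads differ. To reach 4 through spread alone, you would need an unusual draw, probably with very unequal variation concentrated along one or two axes. That is an unlikely explanation here. An ordination and a dispersion test will help describe the pattern, but a difference in spread could accompany a real shift and would not cancel it.

I would also consider whether the lines yield different proportions of host DNA, leaving different numbers of bacterial reads. Removing organelle sequences before subsampling equalizes that depth, and 12,126 reads captures the common taxa that dominate Bray-Curtis distances. Contaminants would have to make up a substantial share of those reads, and differ by line, to produce your effect. Your blanks should reveal reagent contamination on that scale.

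You could conclude that the two lines differ in the relative composition of the bacterial communities recovered from surface-sterilized roots, with genotype accounting for about a fifth of the Bray-Curtis variation in this soil mixture at three months. Randomizing the pots supports attributing that difference to the plant line. Showing that reduced lignin itself is responsible would be a further step, requiring independent transgenic events or a comparable control.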